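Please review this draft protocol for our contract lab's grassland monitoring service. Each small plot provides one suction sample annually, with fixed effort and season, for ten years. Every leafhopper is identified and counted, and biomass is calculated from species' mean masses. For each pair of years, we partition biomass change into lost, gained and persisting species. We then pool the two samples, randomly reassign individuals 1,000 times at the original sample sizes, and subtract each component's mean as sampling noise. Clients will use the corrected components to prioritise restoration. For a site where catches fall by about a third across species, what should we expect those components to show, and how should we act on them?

Fixed effort and season make the catches reasonably comparable, so I can treat a fall in numbers as potentially real. Species' mean masses miss changes in body size, but that won't hide a decline in counts. Small samples will also make rare species appear and disappear by chance, so I see why a correction is wanted. What matters is whether the shuffled samples contain only that noise.

Suppose the catch falls from 300 to 200, evenly across species. Every shuffle deals 300 individuals to the first year and 200 to the second. Each therefore loses, on average, a third of its biomass, with persisting species becoming scarcer and more rare species lost than gained. The reference has inherited the decline from the sample sizes. Since effort was fixed, those sizes are themselves the ecological result.

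The raw partition should show a negative persisting component, some losses and smaller gains. An even decline is essentially random thinning, so the shuffles reproduce all three, and subtraction leaves each near zero. More generally, the corrected components sum to a quantity reflecting only the change in mean mass per individual. More permutations or more years won't help, because each comparison removes the change in abundance in the same way. The residuals can indicate compositional change, but a site losing a third of its leafhoppers would look much like a stable one.

I would expect corrected components near zero, and using them to prioritise restoration would systematically overlook broadly declining sites. I would drop the subtraction and rank sites on their uncorrected abundance and biomass trends across the ten years, so that one poor season doesn't decide the matter. The raw partition can accompany those trends, with the warning that a species missing from one sample may still be present. A sustained fall of a third should raise this site's priority.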